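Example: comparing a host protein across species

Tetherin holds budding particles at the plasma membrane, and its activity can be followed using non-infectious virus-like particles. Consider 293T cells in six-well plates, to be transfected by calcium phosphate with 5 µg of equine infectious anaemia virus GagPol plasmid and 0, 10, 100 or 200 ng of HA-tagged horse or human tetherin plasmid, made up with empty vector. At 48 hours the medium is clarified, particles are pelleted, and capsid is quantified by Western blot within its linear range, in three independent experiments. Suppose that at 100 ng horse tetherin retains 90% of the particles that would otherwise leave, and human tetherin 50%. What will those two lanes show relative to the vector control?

Pelleted capsid reflects both how much Gag is made and what fraction escapes, so the main question is whether tetherin also lowers production. At 100 ng, its plasmid is only 2% of the GagPol input, and empty vector keeps total DNA constant. Competition for expression machinery should therefore be roughly a few per cent, against the twofold and tenfold effects you specify. Stress from such a modest dose is also unlikely to halve Gag synthesis.

Could Gag outrun the tetherin, or enter cells that lack it? Calcium phosphate precipitates deliver many plasmid copies together, so most expressing cells should receive both even at 50:1. Any saturation is already included in your stated retention figures. Tethered particles stay with the cells or are removed with them during clarification, and your blot is within its linear range.

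The horse tetherin lane should show about 10% of the vector control's capsid signal, and the human lane about 50%, a fivefold difference. Cell lysates should show similar Gag precursor levels, possibly with extra processed capsid from retained particles. Blot them for HA as well if you want to compare potency per amount of tetherin protein.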